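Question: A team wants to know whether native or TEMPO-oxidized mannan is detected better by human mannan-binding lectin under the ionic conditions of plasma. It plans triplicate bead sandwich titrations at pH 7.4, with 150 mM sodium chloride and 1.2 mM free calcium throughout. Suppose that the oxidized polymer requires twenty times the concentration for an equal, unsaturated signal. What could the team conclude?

Model answer: Two different polymers are ranked at one setting, which can mislead if that setting penalises one of them in a way that the conditions of interest would not. Indeed, standard 5 mM calcium can understate the carboxylated polymer's capacity to bind, since 30 mM and above restores part of its signal, even though calcium is already in great excess.

Here, however, the setting is the one being asked about. Plasma contains about 1.2 mM free calcium, so any handicap at that level belongs in the answer. The team should compare the blank-corrected curves as planned, and report the ratio with its uncertainty. It can conclude that native mannan is detected about twenty times more sensitively in this assay at physiological calcium.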